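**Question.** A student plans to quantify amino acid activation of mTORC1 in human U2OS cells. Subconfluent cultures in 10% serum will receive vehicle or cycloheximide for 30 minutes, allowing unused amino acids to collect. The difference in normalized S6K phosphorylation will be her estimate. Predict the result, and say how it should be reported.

**Model answer.** The estimate is a subtraction with a single inhibitor, so it includes every effect that inhibitor has on the outcome. Similarly, BES suppresses methane-producing microbes but can also stimulate methane production in lake water, possibly through photosynthetic bacteria, so subtraction yields only a net effect.

Here, arresting translation both spares amino acids and prevents renewal of mTORC1's inhibitors. Phosphorylation should increase, but the estimate may be too high by an unknown amount.

In particular, the GATOR1 subunit NPRL2 could be three-quarters gone, if the native protein shares the 15-minute half-life of its tagged, overexpressed form. She should therefore report a response to translation inhibition. To measure the amino acid response, she should starve drug-free cells for 50 minutes, refeed amino acids for 10, and compare them with mock-refed cells.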